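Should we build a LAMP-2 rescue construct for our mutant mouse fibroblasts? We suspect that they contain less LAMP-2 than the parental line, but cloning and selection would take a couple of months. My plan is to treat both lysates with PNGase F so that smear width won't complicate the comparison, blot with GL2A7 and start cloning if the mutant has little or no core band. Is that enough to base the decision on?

First establish that you can see digested LAMP-2 in the parental line. In mouse fibroblast westerns, GL2A7 loses its signal after PNGase F, so cells with plenty of LAMP-2 could meet your criterion for cloning. Results are mixed across labs, which is why you should test your own lysate.

1. Split one parental lysate. Digest one half, and put the other through identical denaturation and incubation without enzyme.

2. Run duplicate pairs of lanes. Probe one with GL2A7 and the other with a LAMP-1 antibody that works after digestion, such as C54H11.

3. Read the controls. Mock LAMP-2 should be a broad band at roughly 100-110 kDa, and LAMP-1 should move down in the digest. Troubleshoot a blank mock or an absent shifted LAMP-1 band before continuing.

4. Look for LAMP-2 near 40-50 kDa. If it is there, keep GL2A7. If this lane alone is empty, it cannot measure abundance.

5. In that event, try an antibody validated on deglycosylated mouse LAMP-2. Start with one against the unglycosylated cytoplasmic tail, matched to the isoform you intend to restore, and repeat the paired blot. The swap may work if GL2A7 simply stops binding, but may fail if the stripped protein degrades, aggregates or is lost in blotting.

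6. Compare the two lines using independent cultures, equal loading and unsaturated exposures. Keep a mock and the LAMP-1 control with any digests.

You can also address the question now by blotting undigested lysates with GL2A7. It detects incompletely processed forms too, so measure the entire LAMP-2 signal, including any faster-running material in the mutant.

Build the construct only when the mutant shows a reproducible deficit against a clearly visible parental signal.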